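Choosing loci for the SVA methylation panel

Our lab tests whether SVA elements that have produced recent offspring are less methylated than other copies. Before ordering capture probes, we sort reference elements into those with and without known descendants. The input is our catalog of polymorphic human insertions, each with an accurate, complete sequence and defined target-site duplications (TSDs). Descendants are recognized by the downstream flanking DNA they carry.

Assign descendants without a 30 bp minimum or a unique-hit requirement, because both can put real parents in the control group.

1. Align to subfamily consensus and retain all extra sequence before the downstream TSD, including repeats. Ignore poly(A) and isolated substitutions, which ordinary tails contain.
2. Align insertions with short extras to likely parents and their flanks. Require a match starting with the parent's TSD, directly after its tail. Real segments may be only about 9 bp, too little for genome-wide mapping. Mark failures unresolved.
3. Review all strong hits for longer extras. Eliminate those trailed by poly(A) or bracketed with an SVA by one TSD pair, as these are probably siblings. The origin is usually shared with chimpanzee.
4. Seek an SVA upstream of the origin and confirm that its TSD appears in the segment. Search our catalog too, since the reference may lack the parent.
5. Repeat short comparisons against unrelated SVA flanks, because A-rich matches arise easily by chance. Analyze methylation with and without parents supported only by short matches.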